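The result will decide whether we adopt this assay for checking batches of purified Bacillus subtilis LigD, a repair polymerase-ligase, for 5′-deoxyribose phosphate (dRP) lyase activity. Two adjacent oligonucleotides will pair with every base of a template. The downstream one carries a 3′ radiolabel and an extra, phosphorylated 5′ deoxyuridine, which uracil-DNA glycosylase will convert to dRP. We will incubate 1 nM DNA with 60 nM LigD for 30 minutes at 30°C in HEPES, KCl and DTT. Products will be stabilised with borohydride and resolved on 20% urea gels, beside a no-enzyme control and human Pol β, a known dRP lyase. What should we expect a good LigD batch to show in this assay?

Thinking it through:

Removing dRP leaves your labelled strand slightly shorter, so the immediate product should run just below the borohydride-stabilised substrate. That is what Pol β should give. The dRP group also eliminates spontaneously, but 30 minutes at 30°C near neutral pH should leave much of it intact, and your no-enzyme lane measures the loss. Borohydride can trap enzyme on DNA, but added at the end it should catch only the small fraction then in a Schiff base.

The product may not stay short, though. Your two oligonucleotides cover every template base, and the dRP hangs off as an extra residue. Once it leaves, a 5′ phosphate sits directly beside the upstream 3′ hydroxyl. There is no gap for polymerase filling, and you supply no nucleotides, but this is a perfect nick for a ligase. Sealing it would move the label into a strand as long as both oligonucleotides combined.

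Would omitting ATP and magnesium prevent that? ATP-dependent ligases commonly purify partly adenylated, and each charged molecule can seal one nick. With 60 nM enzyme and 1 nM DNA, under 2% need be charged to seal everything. Even a charged ligase needs a divalent metal to seal, however, and HEPES, KCl and DTT provide none. Ligations normally use around a millimolar or more, far above likely contamination, so the product should stay short.

Does that bare buffer also hold back the lyase? Elimination through a Schiff base uses an amine on the enzyme and requires no metal. In a polymerase-ligase, release could still depend on an earlier step that does, such as filling a gap beside the dRP. But your oligonucleotides already pair with every template base, so there is no synthesis to wait for. With a sixtyfold excess of enzyme, even a slow single turnover should give visible product in half an hour.

A good batch should therefore show a weaker dRP band and a stronger, slightly faster band at the position of the Pol β product, clearly above the no-enzyme background. Conversion need not be as complete as with Pol β. I am fairly confident of this, and would run the assay as you describe it.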